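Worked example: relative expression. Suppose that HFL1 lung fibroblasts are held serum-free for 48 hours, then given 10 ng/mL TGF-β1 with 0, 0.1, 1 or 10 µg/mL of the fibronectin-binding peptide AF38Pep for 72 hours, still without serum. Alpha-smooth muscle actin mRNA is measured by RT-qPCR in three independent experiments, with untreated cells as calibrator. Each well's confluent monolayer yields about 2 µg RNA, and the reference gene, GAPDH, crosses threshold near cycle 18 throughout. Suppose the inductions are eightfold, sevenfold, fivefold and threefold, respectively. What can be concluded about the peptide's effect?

Each induction is a ratio of alpha-smooth muscle actin mRNA to GAPDH mRNA, so the first consideration is whether the denominator has moved. TGF-β1 can alter glycolytic gene expression, and a peptide might do so too. To turn eightfold into threefold by itself, however, GAPDH would have to rise about 2.7-fold, crossing threshold roughly 1.4 cycles earlier. It stays near cycle 18 throughout, with similar RNA yields, so a shift of that size is not credible.

A second possibility is that five days without serum, combined with a peptide that binds fibronectin, detaches or poisons the cells and thereby weakens their response. An effect large enough to remove most of the induction would be expected to thin the monolayer or reduce RNA recovery. Every well is confluent and yields about 2 µg, which argues against substantial cell loss or a general collapse of transcription. The serum-free period and TGF-β1 dose are also shared by all the stimulated wells, so neither explains a trend that follows peptide concentration.

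The straightforward reading therefore holds. AF38Pep reduces alpha-smooth muscle actin mRNA in TGF-β1-stimulated HFL1 cells in a concentration-dependent manner. Relative to TGF-β1 alone, expression is about 13%, 38% and 63% lower at 0.1, 1 and 10 µg/mL, respectively. Measured as the increase above untreated cells, inhibition is about 14%, 43% and 71%, placing half inhibition roughly between 1 and 10 µg/mL, although the small step at the lowest dose carries little weight alone. Suppression is partial, since expression remains threefold above baseline at the top dose. This is consistent with reduced myofibroblast differentiation, while effects on protein and contractility, and whether fibronectin binding is the cause, are separate questions.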